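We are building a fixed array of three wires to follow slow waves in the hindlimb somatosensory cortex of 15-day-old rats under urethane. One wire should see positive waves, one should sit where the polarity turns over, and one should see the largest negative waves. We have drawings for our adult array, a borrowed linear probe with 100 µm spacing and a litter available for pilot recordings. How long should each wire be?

The lengths follow from how the voltage arises.

Current entering cells at active synapses makes the surrounding tissue negative. That current must leave the cells elsewhere, making those regions positive. The reversal lies where these contributions cancel, so its depth depends on which synapses dominate.

In adults, strong sinks span layers III–V. Waves are most negative in layer V and reverse abruptly near 400 µm. At postnatal days 14–16, middle-layer currents are immature and a layer VI generator dominates, with passive return currents above it. Waves are therefore most negative in layer VI and reverse gradually at about 750–900 µm, in layers IV–V.

Layer thickness is already close to adult, so there is nothing to scale. Copying the adult drawing leaves the middle wire roughly 350–500 µm too shallow, in positive territory, and shrinking the drawing makes that worse.

The procedure follows from this.

1. Start with 200, 850 and 1,550 µm below the pia. The outer two are anatomical estimates.
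2. Record several pups with the probe spanning the cortex. Voltage is a difference, so use a distant neck reference that will not distort the profile.
3. Align to the pia and calculate the mean squared 0.5–3 Hz voltage at each depth. Cancellation produces a trough, which should have opposite signs on either side during the same wave.
4. Cut the middle wire to the median trough depth, noting the spread.
5. Check layers from marked tracks, dividing histological depths by √(section area after processing/area before).
6. Resolve ambiguous profiles with current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², for voltage V, depth z and spacing h. Expect mainly deep sinks.

Juvenile signals are weak, and some pups barely reverse. These depths rest on limited evidence from one area and anaesthetic, so let the pilots settle the design.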